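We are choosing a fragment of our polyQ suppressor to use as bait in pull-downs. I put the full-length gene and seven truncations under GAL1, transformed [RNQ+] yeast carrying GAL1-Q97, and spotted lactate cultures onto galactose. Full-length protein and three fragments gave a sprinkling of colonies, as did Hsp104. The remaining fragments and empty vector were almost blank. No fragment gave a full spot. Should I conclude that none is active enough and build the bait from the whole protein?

Repeat the truncation series after an overnight galactose preculture before you choose a bait. Your fragments were induced together with Q97, which aggregates within hours, so active ones may have had too little time to protect most cells. The sparse Hsp104 spots show that these plates cannot rule out activity.

Make fresh transformants from one [RNQ+] stock and grow them in selective lactate. Transfer a portion of each to selective 2% galactose overnight, adjust all cultures to equal density, and plate tenfold dilutions of both sets on selective galactose and glucose. Preinduced glucose spots can be uneven because of killing. Experience with this approach covers few genes, so confirm that Hsp104 now grows uniformly while vector stays inhibited, adjusting the induction time if necessary.

Meanwhile, count the colonies you already have. If those three fragments repeatedly exceed vector, that supports activity, probably involving gradual loss of Rnq1 seeds.

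Choose the shortest fragment that reproducibly gives uniform preinduced rescue, after retransforming it and confirming Q97 expression. Such rescue does not establish that it protects cells retaining the prion.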